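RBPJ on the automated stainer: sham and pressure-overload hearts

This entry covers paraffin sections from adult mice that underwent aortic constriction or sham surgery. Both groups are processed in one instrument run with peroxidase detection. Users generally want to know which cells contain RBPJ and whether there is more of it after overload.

1. Load a total-RBPJ primary, such as Cell Signaling rabbit monoclonal D10A4. This matters more than any instrument setting. T6709 staining follows Notch activation, going from nearly blank in resting heart to strong after overload, so it can make protein that was already present seem newly expressed.
2. Program pH 9 heat retrieval to unmask epitopes and a 5% BSA block to limit background.
3. Titrate from 1:300, toward 1:2,000 with amplification. These dilutions assume overnight incubation at 4°C, so shorter instrument cycles need a pilot.
4. Examine shams first, because they should already show distinct nuclear staining. If they are empty, read the clone name on the dispenser before increasing amplification.
5. Judge expression from the total-RBPJ slides, where little change after injury is expected. To assess activation, run T6709 on adjacent sections with anti-rat detection and a known Notch-active control.
6. Compare both clones on spare sham and overloaded sections before your first full run. Other groups have had mixed results, so the pattern needs confirming on our instrument.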